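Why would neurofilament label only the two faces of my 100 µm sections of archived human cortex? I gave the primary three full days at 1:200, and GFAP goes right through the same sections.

One round of neurofilament primary, even for three days, is often too little for thick archived tissue. Its target is so abundant that antibody probably binds as fast as it diffuses in, leaving little for the center. GFAP shows that antibodies can cross this tissue, so general permeability is less suspect. I'd consider these causes, in order:

1. The primary is being used up. Stay at 1:200 and give three 72 hour rounds, each freshly prepared, in at least 1 ml per section, rocking at 4°C. Check the center in a confocal stack, since full penetration isn't guaranteed at 100 µm. Alternatively, try 1:50 to 1:100 for five to seven days at room temperature with 0.02% azide, and refresh it halfway.
2. The secondary is limiting. Densely bound primary traps it in the same way, so follow those primary rounds with two fresh two hour rounds of secondary at room temperature. If needed, double its concentration and allow two or three days, or use a Fab fragment.
3. The epitope is masked except near the cut faces. Long fixation affects epitopes unequally, so if replenishing fails, try Tris-EDTA, pH 9, at 80°C for 30 minutes, or another clone. Check that yours isn't an IgM, which penetrates poorly.

To distinguish these, cut across a stained section and restain the exposed edge. If secondary alone lights up the core, the primary got in and the secondary was limiting. If it takes fresh primary plus secondary, primary delivery or epitope access is the problem, so compare replenished antibody with and without retrieval.

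If the center stays empty, use 40 to 50 µm sections with two primary rounds, or restrict measurements to a fixed depth that labels evenly in every case.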